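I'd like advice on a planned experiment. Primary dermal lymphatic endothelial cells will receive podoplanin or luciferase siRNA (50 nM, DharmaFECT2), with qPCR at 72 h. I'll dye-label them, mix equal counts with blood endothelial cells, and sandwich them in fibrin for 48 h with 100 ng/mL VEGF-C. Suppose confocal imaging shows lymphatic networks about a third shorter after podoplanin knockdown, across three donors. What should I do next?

My first thought is whether shorter networks could simply mean fewer living cells, since lipid transfection can be hard on primary endothelium. But the luciferase cells receive the same reagent and siRNA concentration, and equal numbers are plated after transfection, so general toxicity and early losses are largely matched. To explain a one-third reduction, there would have to be substantial extra death in the podoplanin group during the 48 hours in fibrin. With VEGF-C supporting survival, and assuming the cells look healthy when counted, I don't think that is the likeliest explanation. Counting labelled cells with intact nuclei in the same confocal stacks would check it cheaply.

I also wonder whether the effect belongs to podoplanin or to this particular siRNA. Three donors show that it is reproducible, but an off-target effect would be reproduced too. At 50 nM that is a reasonable thing to test, although podoplanin's established links to the cytoskeleton and cell migration make an on-target effect plausible. Knockdown fading during the assay worries me less, because it usually lasts several days and recovery would tend to shrink the difference.

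So, provided the qPCR confirms knockdown, I would take the result as good initial evidence that podoplanin supports lymphatic network formation in this co-culture. My next experiment would repeat it with a second, non-overlapping siRNA, or rescue it with siRNA-resistant podoplanin, confirming protein loss at the time of imaging. I would include lymphatic cells alone in the same run and measure the blood endothelial networks in the mixed gels. A similar defect in monoculture would point to the lymphatic cells' own migration or cord formation, whereas a defect confined to co-culture would justify pursuing how the two cell types interact.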